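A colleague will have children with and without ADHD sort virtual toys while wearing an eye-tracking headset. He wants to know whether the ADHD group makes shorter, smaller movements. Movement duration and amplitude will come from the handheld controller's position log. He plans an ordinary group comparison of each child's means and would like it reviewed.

The plan is sound. Unequal gaze loss matters when saccades are the outcome: even with most recordings missing around 1% of samples or less, a group difference can become inconclusive after adjustment, so fits with and without loss are reported. Here, however, duration and amplitude describe hand movements logged by the controller. Gaps in the eye signal cannot distort that log, and adjusting for them could remove part of a real behavioral difference. He should run the unadjusted comparison as proposed and report the group estimates with confidence intervals.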